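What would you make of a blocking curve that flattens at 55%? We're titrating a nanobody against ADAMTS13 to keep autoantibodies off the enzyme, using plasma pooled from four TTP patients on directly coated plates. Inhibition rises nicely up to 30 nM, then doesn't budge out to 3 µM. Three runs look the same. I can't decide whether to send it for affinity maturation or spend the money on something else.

I'd spend the money elsewhere. A plateau that holds over a hundredfold range suggests the nanobody has saturated its site, and the remaining antibodies bind somewhere else. Affinity maturation would move the curve left without raising the ceiling.

There are three explanations worth separating, likeliest first.

1. The nanobody covers only part of each patient's response. Most TTP patients have antibodies to the spacer domain, but many also recognize the CUB or thrombospondin repeat domains. The fix is a second, noncompeting nanobody, used as a mixture or a fusion.

2. Pooling is hiding differences between patients. Two well-blocked plasmas and two poorly blocked ones could give the same curve, and one high-titer donor can dominate. You might then already have a useful blocker for a subset of patients.

3. Direct coating is distorting the enzyme. Some molecules may lose the nanobody epitope while still binding patient IgG, and adsorption can expose normally hidden sites. Capturing ADAMTS13 through a tag or competing in solution should help.

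One experiment will largely tell these apart. Run each plasma separately at a subsaturating dilution, on coated and captured enzyme, with and without 300 nM nanobody. Include healthy plasma, antigen-free wells and an irrelevant nanobody, so you know how much of the residual signal is background. Partial blocking throughout points to coverage, a wide spread between patients points to pooling, and improvement with capture points to the plate. If it's coverage, compare full-length enzyme with the MDTCS fragment to locate the remaining binding, then pan against the nanobody-bound enzyme to find a partner.

Before paying for that, measure activity rescue with FRETS-VWF73, using patient IgG or heat-inactivated plasma, and include nanobody alone to check that it doesn't inhibit. Blocking 55% of binding could restore much of the activity if it excludes the inhibitory antibodies, although the others may still accelerate clearance in vivo. Maturation becomes worthwhile only if rescue is good but needs an impractical dose.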